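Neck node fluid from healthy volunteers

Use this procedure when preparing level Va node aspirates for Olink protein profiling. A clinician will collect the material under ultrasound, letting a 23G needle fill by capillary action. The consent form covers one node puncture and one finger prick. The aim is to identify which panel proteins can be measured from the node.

When two passes are allowed, the second gives richer, more consistent profiles. This consent permits only one, so that choice never arises.

1. Rinse the needle four times with 1 mL of ice-cold PBS, using separate tubes because later rinses carry less signal.
2. Process an identical needle full of the volunteer's finger-prick blood alongside it, to gauge carryover.
3. Remove cells at 400 g for 5 minutes, then preserve each supernatant at −80°C.
4. Assay the single pass's first rinse against the blood control, because it is the strongest tube available.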